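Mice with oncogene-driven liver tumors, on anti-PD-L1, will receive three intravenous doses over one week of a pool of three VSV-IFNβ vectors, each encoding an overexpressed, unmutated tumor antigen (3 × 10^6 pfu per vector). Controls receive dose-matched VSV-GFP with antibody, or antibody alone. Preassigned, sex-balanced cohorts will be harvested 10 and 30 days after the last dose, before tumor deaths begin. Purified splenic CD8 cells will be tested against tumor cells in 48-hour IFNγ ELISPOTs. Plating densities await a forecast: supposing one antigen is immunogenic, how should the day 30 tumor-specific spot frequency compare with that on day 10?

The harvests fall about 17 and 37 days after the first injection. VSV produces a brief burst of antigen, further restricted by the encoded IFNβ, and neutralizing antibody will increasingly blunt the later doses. The ELISPOT, however, counts cells that recognize tumor, and these need not peak with the antiviral response. Their antigen outlasts the vector, and they start from a sparse, tolerized repertoire. Could day 10 simply be too early to see them?

It can be, although this was observed experimentally and could not be worked out from the design. At the reduced dose each vector has in a pool, an immunogenic self-antigen may give only background spots on day 10, then a clear response by day 30. Few such observations exist, and they fix neither the cause nor the size of the rise.

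Day 30 is thus expected to give the higher frequency, and loading extra cells would risk merged spots. The early density should be retained with one dilution beside it, and candidates judged against the day 30 vector controls before any is discarded.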